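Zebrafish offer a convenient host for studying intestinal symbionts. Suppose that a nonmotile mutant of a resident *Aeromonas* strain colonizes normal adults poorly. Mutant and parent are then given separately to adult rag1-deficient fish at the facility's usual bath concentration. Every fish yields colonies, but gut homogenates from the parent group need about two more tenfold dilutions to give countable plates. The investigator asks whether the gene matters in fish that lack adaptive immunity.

A hasty reading of this kind of experiment can wrongly assign a gene to immune evasion. The danger arises when strains reach equal burdens at a single dose in the deficient host, where a poor colonizer may have caught up. Lower doses are then needed to look for a hidden defect.

Here the plating dilutions show that the strains already differ widely in the deficient fish. The usual concentration therefore serves the purpose, and titration is unnecessary.

Repeat the exposure at that concentration with about ten fresh fish per group, spread across independent tanks, and include a complemented mutant. Correct the counts for dilution, then calculate mean log10 parent burden minus mean log10 mutant burden, with a confidence interval that allows for tank effects. A reproducible gap that closes on complementation shows that the gene aids colonization independently of adaptive immunity. It leaves open whether the gene also helps the symbiont withstand adaptive responses in normal fish.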